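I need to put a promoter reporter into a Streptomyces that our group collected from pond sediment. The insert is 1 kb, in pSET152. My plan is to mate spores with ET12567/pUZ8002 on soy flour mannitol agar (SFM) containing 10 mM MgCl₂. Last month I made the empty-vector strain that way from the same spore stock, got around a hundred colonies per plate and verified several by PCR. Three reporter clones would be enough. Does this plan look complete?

It does, so go ahead on SFM with your usual donor.

Extra conditions earn their place when an isolate has never been conjugated. SFM can then give nothing despite healthy growth, which is why one would run casein starch agar beside it and try a methylating donor such as S17-1. Your empty-vector strain has already answered that question. These spores accept this backbone from this donor on this agar, at a yield far above the three clones you need.

Give the spores ten minutes at 50 °C, then keep the pregermination and cell numbers you used last month. Plate them with washed donor cells and leave them at 30 °C for 14–20 hours before applying your working doses of nalidixic acid and apramycin. Run a plasmid-free donor to check the selection, and the empty vector as a positive control.

Purify about six colonies so that you have spares. Keep three that show both junction products and no empty attachment site, and measure their reporter signal against the empty-vector strain.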